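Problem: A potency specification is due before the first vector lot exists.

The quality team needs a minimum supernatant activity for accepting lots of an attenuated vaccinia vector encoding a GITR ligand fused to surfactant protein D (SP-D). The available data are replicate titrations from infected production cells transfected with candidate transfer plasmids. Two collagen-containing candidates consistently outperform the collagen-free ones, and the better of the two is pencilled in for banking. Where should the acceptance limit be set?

The usual approach is to bank the winner and set a limit somewhat below its screening mean, but this assumes that yield survives insertion into the genome. Collagen-containing SP-D fusions can lose enough expression to reverse the ranking, despite an unchanged promoter, cassette and cell line. Both leaders may fail together, and further screening replicates cannot warn you.

Remedy: Leave the limit provisional and construct the best collagen-free candidate alongside the winner. It should retain the N-terminal peptide and coiled coil. Screen a flexible linker before the ligand if you have not already done so.

Run parallel infections with titred, sequence-confirmed stocks, holding multiplicity and harvest time constant. Record the dilution factor at which each supernatant gives a set signal below saturation. On a reducing blot for a common epitope, faint bands indicate poor yield, while normal bands with little activity suggest faulty function or assembly.

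Bank the consistently more active recombinant, provided it replicates like empty vector. Derive the specification from independent lots of that virus.

Experience of this reversal covers one partner in the Copenhagen strain, so your original favourite may still win.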